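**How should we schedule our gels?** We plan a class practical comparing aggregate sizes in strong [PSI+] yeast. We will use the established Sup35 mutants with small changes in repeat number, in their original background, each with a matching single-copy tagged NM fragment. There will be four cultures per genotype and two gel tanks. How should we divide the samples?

**Best answer.** Your tracer joins the aggregates it reveals, and measuring aids can alter living targets, as urethane anaesthesia slows the retinal rhythm it helps researchers record. That would spoil your comparison if it changed the differences between genotypes. NM does so for a deletion just after the repeats, erasing its size shift even when single-copy, native-promoter and mutation-matched. That mutant needs fragment-free strains or a validated full-length tag.

Your established repeat-number mutants, however, behave similarly with and without NM, so use them as planned. Run four gels in two rounds, each carrying one independent culture of every genotype. Load equal amounts, and compare each mutant with the wild type on its own gel.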